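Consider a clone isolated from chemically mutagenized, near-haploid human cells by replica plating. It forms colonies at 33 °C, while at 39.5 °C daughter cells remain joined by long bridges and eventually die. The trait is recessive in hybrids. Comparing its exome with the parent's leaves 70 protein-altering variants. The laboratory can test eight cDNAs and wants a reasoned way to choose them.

Begin with what the selection demanded. Let S(T) be the activity a gene supplies at temperature T, and let D(T) be the activity the cell needs. A clone is recovered when

S(33) ≥ D(33) and S(39.5) < D(39.5).

These conditions can be met by falling supply, as when a protein unfolds. They can also be met by rising demand. In particular, S can be zero throughout, provided D(33) is zero and D(39.5) is positive. Discarding nulls therefore assumes something the selection never required.

An essentiality score roughly reports whether D(37) exceeds zero. It does not determine D(39.5), so a nonessential label cannot count against any allele, truncating or missense.

The procedure follows from this.

1. Either route breaks the process that the gene serves. Locate that failure with DNA, tubulin and actin stains after a day at each temperature.
2. Recessiveness implies that no good copy remains. Take hemizygous or homozygous changes not found in the parent. Because zero supply is allowed, accept stops, frameshifts and canonical splice changes throughout the gene, plus substitutions and in-frame indels.
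3. Function is informative under both routes, so rank by it. Here that means abscission and neighboring events. A featureless arrest would weaken this criterion.
4. Falling supply suggests conserved missense changes in essential genes. Rising demand suggests disabling changes in any gene. Give the first places to functional matches of either type and divide the rest.
5. Independent hits are less likely to be chance, so reward them. Paralogs and normal routine assays do not prove adequate supply, so exclude nothing on those grounds.
6. Restore supply. Wild-type cDNA should correct growth and bridges, and mutant cDNA should not.
7. Measure the protein at 33 °C, then set supply to zero by making parental knockouts at that temperature. Test them at 33, 37 and 39.5 °C. Heat sensitivity reversed by re-expression demonstrates rising demand.

Neither this argument nor the sparse evidence says how often each route occurs, which is why the panel includes both.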